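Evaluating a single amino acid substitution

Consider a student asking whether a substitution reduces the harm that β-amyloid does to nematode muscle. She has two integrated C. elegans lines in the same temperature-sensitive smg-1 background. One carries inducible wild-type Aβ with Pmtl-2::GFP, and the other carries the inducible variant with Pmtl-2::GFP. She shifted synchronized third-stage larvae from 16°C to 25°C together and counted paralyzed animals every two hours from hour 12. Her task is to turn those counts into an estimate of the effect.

Before comparing such lines, check their co-injection markers. Strains marked with rol-6(su1006) tend to paralyze later than intestinal GFP strains bearing the same construct, so a mixed pair can create or conceal apparent protection. Here both lines carry Pmtl-2::GFP. The wild-type line is therefore a suitable reference, and the standard analysis applies directly.

For each line, plot the fraction not paralyzed against hours since the upshift. The curve passes one half at T50. The estimated effect is T50(variant) minus T50(wild type), calculated within a run, and a positive value indicates delayed paralysis. A dependable estimate calls for at least three runs, each with three populations totaling more than 100 worms per genotype.

As with any separately integrated lines, expression may differ. The student should therefore immunoblot worms collected about 24 hours after induction, total the monomer and oligomer signal in each lane, and normalize to loading. A reproducible delay with comparable Aβ levels supports the conclusion that the variant is less harmful.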